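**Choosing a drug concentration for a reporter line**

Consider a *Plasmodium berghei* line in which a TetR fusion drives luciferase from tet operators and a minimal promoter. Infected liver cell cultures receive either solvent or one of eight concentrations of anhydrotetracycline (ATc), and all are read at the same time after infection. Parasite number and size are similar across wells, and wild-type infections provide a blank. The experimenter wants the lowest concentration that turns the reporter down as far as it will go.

The controls that such an experiment needs depend on the claim being made. When the claim is that the fused domain activates transcription, loss of light with ATc is insufficient. TetR can drive a reporter unaided in this parasite, and the drug takes the entire protein off the DNA. The domain is then credited only with what it adds over a matched, single-copy line expressing TetR alone.

Choosing a dose involves no such attribution. Whichever part of the protein drives transcription, the quantity of interest is how much output the drug removes. The ordinary comparison of treated and untreated wells measures this directly, and no further line is required.

Subtract the blank from every reading, and calculate the fraction remaining as treated signal divided by solvent signal. Plot this fraction against the logarithm of concentration, and choose the lowest dose that lies on the bottom plateau in independent infections. Report the residual signal alongside that dose. The choice applies to cultured liver stages, because repression at one life stage does not guarantee it at another.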